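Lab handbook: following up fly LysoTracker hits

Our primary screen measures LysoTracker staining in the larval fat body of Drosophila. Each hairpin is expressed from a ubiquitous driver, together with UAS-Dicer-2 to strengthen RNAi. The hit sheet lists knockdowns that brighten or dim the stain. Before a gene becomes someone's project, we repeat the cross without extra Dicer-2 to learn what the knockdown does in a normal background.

1. Predict many weaker hits and, separately, a few reversals, possibly large. Enhancement can change knockdown depth and which tissues respond, so simple rescaling can mislead. The evidence is thin and comes from worms, so check it in flies.
2. Stain both backgrounds together, each against its own control. Test two-sided, because one-sided tests discard reversals.
3. Repeat hits whose log2 fold-change confidence intervals fall on opposite sides of zero, to exclude batch effects.
4. Weaken knockdown in the Dicer-2 flies. Recovering the unenhanced direction implicates depth. Otherwise, compare tissue-specific drivers, since tissues may oppose each other.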